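A detector responds to everything we give it, and some of what accompanies a target can silence that target. DNA extracted from cat faeces often contains PCR inhibitors, so infected cats test negative and a survey understates prevalence. Washing the faeces with solvent reduces this, and added control DNA reveals which extracts remain inhibited.

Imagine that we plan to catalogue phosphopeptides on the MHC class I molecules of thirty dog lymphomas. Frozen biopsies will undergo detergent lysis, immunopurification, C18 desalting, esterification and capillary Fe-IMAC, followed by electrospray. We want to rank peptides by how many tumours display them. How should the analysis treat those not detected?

Once again we are counting negatives from extracts of uncertain cleanliness, and every silenced positive lowers the count. For parasites read peptides, and for PCR inhibitors read detergents and polymers. In human preparations these get through C18 and probably suppress ionisation, while hydrophilic peptides can be lost outright. We should suspect that common dog peptides will look rare.

The analysis therefore starts at the bench. Use a hydrophilic interaction (HILIC) tip, loaded in buffered 90% acetonitrile and eluted with 50% acetonitrile/0.2% acetic acid, after checking it against C18 on one divided sample. Spike phosphopeptide standards before cleanup, and score non-detections as unknown wherever those standards fare badly. Digest DNA during lysis with Benzonase and 2 mM MgCl₂ to keep the capillary open, and give every sample two esterification rounds of only 15 minutes.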